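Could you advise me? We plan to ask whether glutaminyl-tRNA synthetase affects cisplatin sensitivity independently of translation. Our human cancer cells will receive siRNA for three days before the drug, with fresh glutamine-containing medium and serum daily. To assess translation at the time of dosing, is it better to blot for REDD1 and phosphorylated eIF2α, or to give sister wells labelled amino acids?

Many people would first ask about nutrient exhaustion, but your daily feeding takes care of that. I am more concerned that the first option uses abundance to estimate speed. How much of something you find depends on how quickly it comes and how long it stays. For example, an internalised receptor for the cytokine IL-10 scarcely appears in autophagy-marked compartments until a drug slows traffic and degradation, probably because it normally passes through so quickly.

REDD1 is usually short-lived, but three days allows both its production and its lifetime to adjust. Phosphorylated eIF2α, meanwhile, reports only one brake on translation. We don't know what actually defeats these markers, but both can appear normal when this knockdown has removed roughly 70% of synthesis. You could then mistake a general consequence of slow translation for a specific role in the drug response.

Use the sister wells for every knockdown. Label for two hours with [³⁵S]methionine/cysteine in complete medium and count acid-precipitable material per cell. Subtract the background from wells given 100 µM cycloheximide 30 minutes beforehand, and compare with non-targeting siRNA. If synthesis is reduced, titrate cycloheximide to a similar reduction throughout the three days, then test cisplatin sensitivity. Confirm the outcome with lactimidomycin, which inhibits translation differently.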